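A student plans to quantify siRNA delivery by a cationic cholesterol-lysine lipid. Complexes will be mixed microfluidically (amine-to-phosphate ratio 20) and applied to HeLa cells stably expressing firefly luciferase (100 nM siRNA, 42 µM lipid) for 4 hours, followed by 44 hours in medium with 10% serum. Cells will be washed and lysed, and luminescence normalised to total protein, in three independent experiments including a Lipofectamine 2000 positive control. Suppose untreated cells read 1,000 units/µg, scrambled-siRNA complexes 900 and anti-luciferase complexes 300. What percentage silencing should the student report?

Luciferase knockdown assays were established with well-tolerated transfection reagents in healthy reporter cells. They rely on the carrier leaving expression largely intact, so that light per microgram of protein reflects the amount of target message. A cationic cholesterol-lysine lipid at 42 µM cannot simply be assumed to behave that way, since it could damage membranes or depress translation and so mimic silencing.

The design tests that assumption directly. Washing removes detached cells, protein normalisation accounts for differences in cell mass, and the scrambled complexes expose cells to the same lipid and RNA doses without targeting luciferase. If carrier damage explained the fall to 300 units/µg, the scrambled sample would also read near 300. It reads 900, so the nonspecific effect is only about 10%, and using it as the denominator removes that contribution. Some cell loss could go unseen in these normalised values, which would matter for a claim of low toxicity, but it would not create the threefold difference between two matched complexes.

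The student should report about 67% sequence-specific silencing, calculated as 100 × (1 − 300/900), ideally within each experiment before averaging. The 70% reduction relative to untreated cells can be given alongside it, together with the 10% reduction caused by scrambled complexes.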